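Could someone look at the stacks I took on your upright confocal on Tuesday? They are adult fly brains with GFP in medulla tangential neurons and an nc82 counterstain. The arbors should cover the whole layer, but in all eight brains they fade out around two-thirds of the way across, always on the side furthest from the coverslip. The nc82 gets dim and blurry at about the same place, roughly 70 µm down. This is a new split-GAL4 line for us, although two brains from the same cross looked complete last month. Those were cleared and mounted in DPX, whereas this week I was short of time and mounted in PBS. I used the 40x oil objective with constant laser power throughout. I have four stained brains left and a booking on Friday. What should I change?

Change the mounting back to DPX. I haven't seen the stacks, but your description strongly suggests spherical aberration and scattering from imaging uncleared tissue in PBS with an oil objective. PBS has a refractive index of about 1.33 against 1.52 for oil, so the image gets dimmer and blurrier with depth. The nc82 failing at the same place, together with last month's complete arbors, gives you no reason to suspect the line.

Start today if you can, because DPX needs about two days to cure. Follow last month's protocol, including any postfixation. Typically, you stick the brains to a poly-L-lysine coverslip, dehydrate through 30, 50, 75, 95 and three changes of 100% ethanol for 10 minutes each, then give three 5 minute xylene baths in the hood. Use a number 1.5 coverslip and spacers, with the side nearest your arbors facing the glass. This assumes the GFP is antibody stained, since dehydration largely destroys its native fluorescence.

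If you rely on native GFP or lack curing time, equilibrate overnight in Vectashield or 80% glycerol with antifade, and use a glycerol or silicone objective if available. Oil will still lose some quality at depth, but much less than with PBS. Mounting between two coverslips lets you flip the sample and image the far side. I would put three brains in DPX and hold one back for this.

On Friday, keep the 40x oil for DPX, with the pinhole at 1 Airy unit and steps of about 0.5 µm. Check that you can focus through the whole medulla, then ramp laser power with depth if needed to keep nc82 roughly even. Extra power alone will not fix blur.

Look at the deepest region first. If nc82 is sharp there and the arbors reach the layer's edge, carry on. Avoid measuring arbor extent from Tuesday's stacks, although those brains are worth remounting if you have kept them wet and cold.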